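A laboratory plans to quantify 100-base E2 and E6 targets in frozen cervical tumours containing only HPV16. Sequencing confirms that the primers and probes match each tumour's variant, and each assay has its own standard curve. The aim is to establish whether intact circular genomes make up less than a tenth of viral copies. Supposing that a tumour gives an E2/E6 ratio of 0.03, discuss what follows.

Model answer. A primer mismatch could depress E2 artificially, but the sequencing rules that out.

The design uses one short site to speak for a whole genome, and local tests overlook alterations that lie elsewhere. An integrant broken in a late gene, for example, can retain E2 and masquerade as an episome. When a normal ratio is used to exclude integration, this matters, and tiling E1 through L1 is needed.

Such copies may well be present here, but the question asks only for an upper limit. Every intact circle must carry the E2 target, so intact circles can account for no more than about 3% of E6-bearing copies. Any overlooked disruptions lie within that 3%, and finding them could only lower the figure. The short assay is sufficient, and the laboratory should report that intact circles are below a tenth.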